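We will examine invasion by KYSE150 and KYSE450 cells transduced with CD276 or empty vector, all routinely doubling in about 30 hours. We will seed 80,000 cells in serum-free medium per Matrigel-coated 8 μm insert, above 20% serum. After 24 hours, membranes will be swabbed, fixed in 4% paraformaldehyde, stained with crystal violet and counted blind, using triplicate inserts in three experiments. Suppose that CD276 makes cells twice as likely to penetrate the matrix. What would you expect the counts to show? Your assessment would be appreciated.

In a Matrigel invasion assay, cells move towards serum by crossing a layer of basement membrane matrix and squeezing through the 8 μm pores. Swabbing removes those left on top, and crystal violet reveals those attached underneath. The count therefore reflects the number seeded, the fraction that crosses during the incubation and any division along the way.

Division is worth a moment's thought, because extra growth can look like extra invasion. With a 30-hour doubling time, numbers could rise roughly 1.7-fold in 24 hours at most, and probably less, since the cells start without serum and reach the underside at different times. However, CD276 and vector cells double at the same rate, so growth multiplies both counts by about the same factor and cancels in the ratio. It would neither create nor hide a twofold difference.

The rest of the design suits the question. Equal seeding gives both groups the same starting pool, the empty vector accounts for transduction, and blind counting protects against biased scoring. Usually only a small minority of cells cross Matrigel in 24 hours, so counts should stay approximately proportional to the probability of penetration.

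I would expect about twice as many stained cells beneath the CD276 inserts as beneath the matched vector inserts, in both KYSE150 and KYSE450. As an illustration, 60 control cells per field would correspond to about 120 with CD276. Absolute counts may differ considerably between the lines and between coatings, so compare each line with its own control within each experiment. Average the triplicate inserts and treat the three experiments as the independent replicates. Their ratios should scatter around two, reflecting the increased invasion.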